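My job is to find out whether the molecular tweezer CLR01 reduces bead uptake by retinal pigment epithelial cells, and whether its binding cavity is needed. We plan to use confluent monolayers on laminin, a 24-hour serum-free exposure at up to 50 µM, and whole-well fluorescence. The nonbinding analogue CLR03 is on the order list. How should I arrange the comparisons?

I'd be using one foreign compound as the yardstick for another. If the yardstick depresses the outcome by itself, there is less room left to see the treatment work. I'm reminded of narcoleptic mice, in which a brainstem cannula and vehicle infusion can almost eliminate behavioural arrests, possibly through stress. A drug that suppresses arrests then has almost nothing to show.

For me, CLR03 would be the infusion and bead uptake the arrests. Damaged monolayers would probably take up fewer beads, so I might see both compounds lower fluorescence and wrongly decide that the cavity is irrelevant.

CLR03 can indeed be more toxic than CLR01. It lowers 24-hour MTT viability in serum-free human fibroblasts above 16.7 µM, which CLR01 doesn't do even at 50 µM. I can't assume either limit for retinal cells.

I'll first test both at 5, 15, 25, 35 and 50 µM under my assay conditions, counting nuclei because MTT reports metabolism. Each compound's ceiling will be the highest dose preserving 90% of vehicle values. I'll make matched comparisons beneath both ceilings, checking that CLR03 leaves uptake unchanged. Higher CLR01 doses will go against vehicle, with cavity dependence marked as untested.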